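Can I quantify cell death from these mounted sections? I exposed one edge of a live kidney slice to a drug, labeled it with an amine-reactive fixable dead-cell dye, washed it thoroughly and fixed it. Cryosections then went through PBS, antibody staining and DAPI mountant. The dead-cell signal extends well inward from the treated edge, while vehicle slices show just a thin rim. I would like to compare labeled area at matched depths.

Yes, use the images you have. A broad dead zone would be suspect if you had labeled the live slice with SYTOX Green, which can spread to all nuclei when cryosections get wet. That calls for imaging dry sections before staining. Your amine-reactive dye is covalently bound to protein, so PBS and mountant will not transfer it to other cells.

Draw equal strips at matched depths from the edge, apply one threshold, and divide dye-positive area by tissue area. Compare drug with vehicle, averaging sections within each slice.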